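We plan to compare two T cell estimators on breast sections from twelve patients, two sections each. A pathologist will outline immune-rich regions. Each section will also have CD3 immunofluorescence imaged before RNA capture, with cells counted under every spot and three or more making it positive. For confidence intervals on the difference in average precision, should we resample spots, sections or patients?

An interval is only useful if the labels behind it are sound, and hand-drawn regions raise the question of who verified the negatives. When unmarked simply means negative, overlooked targets count against the method that finds them. Outlines can miss whole infiltrates, which is why benchmarks built on them need blinded regrading.

Your labels, however, come from a CD3 count at every spot. An infiltrate outside the outlines will still be scored positive, and each negative has been measured, so you can go straight to the usual analysis.

Resample patients, since neighbouring spots and sections from one tumour are correlated. Draw twelve with replacement, keeping both sections and all their spots together, and calculate the difference between the estimators on that same draw. Repeat a few thousand times and report the central 95% of the differences.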